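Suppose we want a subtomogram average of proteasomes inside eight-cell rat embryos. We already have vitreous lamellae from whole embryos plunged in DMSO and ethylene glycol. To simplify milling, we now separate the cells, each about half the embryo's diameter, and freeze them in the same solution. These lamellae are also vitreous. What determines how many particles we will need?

Signal follows the protein–solvent density difference, Δρ. Averaging N particles gives a signal-to-noise ratio proportional to Δρ√N, so the required N scales roughly as 1/Δρ². Cryoprotectant shrinks Δρ, also impairing alignment. Meanwhile, conductive cooling time scales with diameter squared, so separated cells need less cryoprotectant. Clean ice cannot reveal the surplus.

Therefore, lower the concentration until crystals appear, and keep the lowest reliably vitreous dose. Mouse 6/8-cell blastomeres need 2.33% of each agent, about a third of the whole-embryo dose, while 1.75% is insufficient. For rat cells, test around those values.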